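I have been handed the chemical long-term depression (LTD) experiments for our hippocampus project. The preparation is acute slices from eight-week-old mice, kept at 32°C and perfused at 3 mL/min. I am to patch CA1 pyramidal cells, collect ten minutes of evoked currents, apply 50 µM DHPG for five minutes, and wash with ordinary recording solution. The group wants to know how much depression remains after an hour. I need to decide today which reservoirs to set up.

My one question is whether washing is enough to end the treatment. It can fall short when LTD is induced with bath NMDA in slices from mice this age. Even 20 µM for three minutes leaves some cells permanently depolarized, probably because lingering agonist keeps opening receptors whose magnesium block has been relieved. For that experiment I would follow immediately with five minutes of 100 µM APV, in solution containing 1.3 mM magnesium and 1 mM ascorbate.

Our agonist, though, is DHPG, which activates group I metabotropic glutamate receptors. There will be no NMDA in the tissue to clear, and APV does not block the receptors that DHPG acts on. I have no reason to add that step.

Two reservoirs will do, one with recording solution and one with DHPG. I will apply the drug and wash as planned, monitor access resistance and holding current, and interleave untreated cells to measure drift. Then I will normalize each cell's late responses to its baseline and compare the groups.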